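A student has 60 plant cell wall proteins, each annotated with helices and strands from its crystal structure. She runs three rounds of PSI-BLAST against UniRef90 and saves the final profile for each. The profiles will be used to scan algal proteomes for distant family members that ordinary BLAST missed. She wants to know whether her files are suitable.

Successive PSI-BLAST rounds draw increasingly distant relatives into a profile, and their local structure may differ from the query's.

**1. When does that cause trouble?**

It matters when a network uses the profile to predict each query residue's secondary structure. Distant relatives probably dilute the signal, so stacking raw log-odds from rounds 1 and 2 can beat round 3 by a point or two. Labs disagree on this benefit, so anyone building such a predictor should check it on validation chains.

**2. Does the concern apply to her project?**

It does not. Her profiles will be used to find remote family members, and the helix and strand annotations are not prediction targets. The distant sequences recruited by iteration supply the sensitivity she needs.

**3. What should she do next?**

She should keep her final profiles and scan the algal proteomes as planned. As in any homology search, she should inspect E-values and alignment coverage, and make sure that unrelated sequences have not entered the profiles.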